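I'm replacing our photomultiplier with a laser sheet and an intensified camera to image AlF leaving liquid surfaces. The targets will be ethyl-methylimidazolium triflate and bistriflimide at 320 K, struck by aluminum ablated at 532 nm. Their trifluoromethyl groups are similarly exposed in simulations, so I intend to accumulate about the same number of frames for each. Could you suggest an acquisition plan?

Expect the triflate images to be 10–15 times dimmer. AlF yield depends strongly on the anion even at similar exposure, and a camera inherits that difference.

Ablate at about 42 J/cm², where triflate is weak but quantifiable by fluorescence. Alternate the liquids at fixed gain, integrate the background-subtracted images over position and delay, and divide triflate by bistriflimide to get r. For equal precision, multiply the triflate frame count by 1/r if signal photon noise dominates, or 1/r² if background dominates. Don't interpret brightness as exposure without independent confirmation, and allocate your frames from the measured r.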